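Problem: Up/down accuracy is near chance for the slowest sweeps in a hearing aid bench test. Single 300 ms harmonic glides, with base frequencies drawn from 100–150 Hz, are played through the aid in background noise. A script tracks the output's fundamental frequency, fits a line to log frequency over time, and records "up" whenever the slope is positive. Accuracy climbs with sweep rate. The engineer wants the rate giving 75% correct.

Single-sweep labels become misleading when a listener supplies them, because people tend to call high sounds "up" even when the base frequency is randomized. That calls for an odd-one-out task with matched frequency ranges.

Here the label is the sign of a fitted slope. Moving a contour higher changes the line's intercept and leaves its slope alone, so the decision has no preference based on height. Slow sweeps are simply lost in tracking noise.

Keep the test as it is. Fit proportion correct against log rate with a 50% floor, and report the 75% point with a confidence interval.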